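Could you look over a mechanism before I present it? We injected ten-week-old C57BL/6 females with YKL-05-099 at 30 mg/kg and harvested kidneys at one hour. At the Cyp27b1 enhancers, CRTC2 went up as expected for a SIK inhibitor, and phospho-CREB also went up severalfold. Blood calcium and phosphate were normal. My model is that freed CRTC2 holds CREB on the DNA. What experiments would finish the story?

First find out whether the drug raised parathyroid hormone (PTH). SIK inhibition alone predicts CRTC2 recruitment with little extra phospho-CREB. However, YKL-05-099 can increase circulating PTH, which drives CREB phosphorylation through protein kinase A, even while calcium and phosphate look normal. Not every laboratory sees this rise, so check your own mice.

1. Assay PTH and the Cyp27b1 suppressor FGF23 at 0.5, 1, 3, 6 and 24 hours.
2. Add matched vehicles, injected PTH and SK-124, a structurally unrelated inhibitor that can induce the gene without raising PTH.
3. Harvest the inhibitor groups at one hour and the PTH group at 30 minutes, since its kidney phospho-CREB signal can vanish by 60.
4. For both factors, divide treated by vehicle normalized read density at each enhancer, and inspect the raw counts.

Effects common to both inhibitors are probably on-target. If SK-124 recruits CRTC2 while PTH and phospho-CREB stay flat, your stabilization model becomes unlikely. Finish by blocking the PTH receptor, which should remove a hormonal phospho-CREB gain and spare direct CRTC2 recruitment.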